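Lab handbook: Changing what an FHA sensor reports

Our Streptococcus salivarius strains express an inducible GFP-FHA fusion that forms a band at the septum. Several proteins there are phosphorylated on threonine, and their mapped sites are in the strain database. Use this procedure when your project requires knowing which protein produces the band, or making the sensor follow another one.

1. Image an alanine mutant of each site, checking morphology in your working medium. This identifies the recruiter and exposes division defects.

2. Compare domains with differing peptide preferences. A shared target hints that phosphosite abundance or accessibility dominates.

3. Use motif swaps only diagnostically, confirming phosphorylation of both chimeras. The old target may keep recruiting and the recipient may never start, even with the preferred +3 residue.

4. Model each whole phosphoprotein with the sensor. Look for recruiter-specific contacts beyond the motif and inspect their aligned errors, because non-recruiters can also dock confidently.

5. Mutate the contact on the substrate, the sensor, and both, borrowing sensor residues from a non-recruiting homolog. This is the key test, since a real contact should be vulnerable from either side.

6. Check phosphorylation, sensor abundance, and bright aggregates, because each can explain a weaker band.

7. Try other domains, or transfer surface and motif together, with the original site removed. Both routes are unproven, so demand dependence on the kinase and new threonine. Retest with the original site restored if your project needs it.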